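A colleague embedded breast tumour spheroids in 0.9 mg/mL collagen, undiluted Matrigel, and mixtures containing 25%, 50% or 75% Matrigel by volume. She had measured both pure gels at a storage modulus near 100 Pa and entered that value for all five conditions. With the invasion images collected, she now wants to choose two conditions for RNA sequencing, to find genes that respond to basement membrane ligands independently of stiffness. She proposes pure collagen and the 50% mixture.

That pair probably differs in stiffness too. Mixing by volume dilutes both networks, and halving collagen lowers its modulus roughly four- to eightfold. Fibrils lose connections, and the diluted Matrigel is unlikely to compensate. Expect stiffness to hold near 25% Matrigel but fall below both pure gels at 50–75%. The 25% mixture is therefore the better candidate. Evidence for that boundary is limited, so she should measure every mixture in triplicate before sequencing. Expression changes in a softened gel cannot be assigned to ligands alone.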